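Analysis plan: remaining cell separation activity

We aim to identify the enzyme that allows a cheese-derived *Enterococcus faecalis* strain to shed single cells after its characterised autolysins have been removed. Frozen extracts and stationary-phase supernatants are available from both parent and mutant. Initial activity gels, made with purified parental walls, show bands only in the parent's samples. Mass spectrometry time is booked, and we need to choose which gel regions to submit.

**Primary substrate.** Regions will be chosen using an existing Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative of our strain. Loss of these class A penicillin-binding proteins reduces cross-linking, which should let modest cleavage remove visible amounts of wall. Parental walls may remain intact under the same attack, and an unrelated strain may be a worse substrate.

**Preparation.** Cells will be collected at OD600 about 0.3, washed and autoclaved. Half will be extracted with trichloroacetic acid and rewashed. Both halves will be cast separately at 0.2% weight/volume, because wall polymers can be either required or obstructive.

**Detection.** We will load extracts and 20 µL of supernatant, renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, and stain with 1% methylene blue in 0.01% potassium hydroxide.

**Interpretation.** Because the benefit is known for only one enzyme, identically processed parental cells will serve as the comparison. Regions matching new bands will be cut from ordinary gels. Candidates, regardless of abundance, must pass deletion, complementation and purified-enzyme tests on native and stripped walls. Blank lanes will remain inconclusive.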